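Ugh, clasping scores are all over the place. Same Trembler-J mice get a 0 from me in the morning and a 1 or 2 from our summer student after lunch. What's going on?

Most likely you and the student are lifting or scoring differently. Holding near the tail tip, suspending for longer or counting a brief tuck can each turn a 0 into a 2. Trembler-J mice also tremble and splay poorly, which one person may call clasping and another may not. Fatigue comes next, especially if they do rotarod or wire hang in between. Time of day itself is less likely.

To separate these, both test the same ten mice, including a few wild types, morning and afternoon. Alternate who goes first, leave 15 minutes between handlers and film everything, then score the coded clips independently. Disagreement on the same clip means scoring, a difference that follows the handler means technique, and higher afternoon scores from both of you mean fatigue or timing.

Then standardise on ten seconds, held at the tail base, belly to the camera and clear of anything grabbable. Score 0 for splayed legs, 1 for one retracted for over five seconds, 2 for both partly retracted that long, and 3 for both fully retracted. Take the median of three lifts, at a fixed hour and before other tests, and keep an example clip of each grade.

Don't pool your existing scores. If you still disagree, use one handler and time the seconds retracted on video.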